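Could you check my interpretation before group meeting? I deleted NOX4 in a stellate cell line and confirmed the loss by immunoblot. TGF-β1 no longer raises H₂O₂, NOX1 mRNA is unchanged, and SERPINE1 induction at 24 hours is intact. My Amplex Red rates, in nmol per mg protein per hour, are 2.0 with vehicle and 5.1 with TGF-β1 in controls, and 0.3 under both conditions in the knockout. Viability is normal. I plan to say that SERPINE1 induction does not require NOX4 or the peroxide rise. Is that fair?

Data like these arise when a knockout removes the main peroxide source and the measured gene is induced by a route that does not need it. TGF-β can activate SERPINE1 directly through SMAD proteins.

A preserved response becomes misleading when the knockout loses its induced rise but has a raised baseline. NOX1 can sustain that output at unchanged expression while the shared subunit p22phox increases. That situation calls for measuring partner subunits and transiently silencing NOX1.

Your knockout, however, produces 0.3 under both conditions, against 2.0 in resting controls. Those are absolute rates, and they show that output really is suppressed. There is no elevated baseline to explain, so go ahead with your reading.

Present the four rates with their replicate variation, alongside the NOX4 blot and the SERPINE1 data. State that induction in this line needs neither NOX4 nor the measured peroxide rise, and keep the claim to this gene. Findings on compensation vary among labs, so check the absolute rates again if you change cell lines.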